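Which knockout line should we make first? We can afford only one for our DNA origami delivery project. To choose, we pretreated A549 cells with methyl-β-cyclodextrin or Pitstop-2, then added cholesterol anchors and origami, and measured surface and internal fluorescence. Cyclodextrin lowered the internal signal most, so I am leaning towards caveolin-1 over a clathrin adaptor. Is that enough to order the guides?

Ranking the drugs by internal signal could send you after caveolin when the cells simply bound less origami. Inhibitor pretreatment can lower surface binding along with uptake, even with artificial anchors. Cyclodextrin deserves particular care because it extracts cholesterol and may disturb your anchoring.

Go back to the surface channel, expecting it to have dropped as well. For each drug, express background-corrected surface and internal fluorescence per cell as fractions of vehicle. Comparable fractions give you no clear reason to target that pathway. An internal fraction far smaller than the surface fraction makes it a candidate.

Before ordering, titrate anchors in vehicle cells and graph internal against surface fluorescence, because the relationship need not be proportional. Favour the pathway whose inhibitor falls clearly below that curve at a dose the cells tolerate. Then repeat with click-anchored and unanchored origami in the same buffer, and measure binding at 4 °C. If the cyclodextrin effect largely disappears without cholesterol anchors, the case for caveolin is weak. Little is known about how binding loss varies between cell lines, so these checks should decide your purchase.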